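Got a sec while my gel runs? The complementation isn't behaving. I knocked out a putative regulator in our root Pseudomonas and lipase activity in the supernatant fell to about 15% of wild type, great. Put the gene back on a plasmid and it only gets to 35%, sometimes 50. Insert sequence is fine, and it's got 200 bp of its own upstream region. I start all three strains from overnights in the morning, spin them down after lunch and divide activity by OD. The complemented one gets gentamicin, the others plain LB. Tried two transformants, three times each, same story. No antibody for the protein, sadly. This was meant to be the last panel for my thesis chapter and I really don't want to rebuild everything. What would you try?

I wouldn't rebuild anything yet. Only your complemented strain has the plasmid and gentamicin, so it may be lagging when you harvest. Pseudomonas lipase usually rises steeply around stationary phase, and dividing by OD won't correct for that.

Tomorrow, keep gentamicin in that strain's overnight, then wash and start all three at OD600 0.05 in plain LB. Sample in late exponential phase, early stationary phase and at 24 hours, and plot activity against OD. Plate with and without gentamicin at harvest to check plasmid retention. Meanwhile, put empty vector into the wild type and mutant so the final panel uses identical conditions.

If the gap remains, I'd consider these in order:

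- Expression may be wrong, since 200 bp could miss part of the promoter and extra copies of a regulator can inhibit. Check by RT-qPCR, then try a longer upstream region or a single copy via mini-Tn7.
- The knockout may be polar. Check the downstream transcript in the same RNA, and complement with both genes if it's reduced.
- There may be a second mutation, which you can test with an independent knockout or by restoring the chromosomal gene.

Even if it stays at 35 to 50%, a reproducible increase over the empty vector mutant is a perfectly respectable thesis panel, described as partial complementation.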